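Dear student,

Seeing stress granules fail to form under the inhibitor C16, you might credit its target, the kinase PKR. Yet the signal PKR feeds stays strong. C16 also moves nuclear proteins into the cytoplasm, possibly preventing these RNA-protein clumps. A drug's second action can pass for its first.

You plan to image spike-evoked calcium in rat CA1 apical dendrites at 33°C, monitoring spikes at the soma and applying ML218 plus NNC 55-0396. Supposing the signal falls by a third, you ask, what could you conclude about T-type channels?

You too would be crediting one target with everything a treatment removes. Your counterpart to the displaced proteins is the dendritic spike: if it shrinks, other calcium channels open less, inflating the T-type share.

You could claim only a drug-sensitive fraction. In proximal apical dendrites of mouse layer-5 neurons, this mixture can lower the spike, while N-type block can widen it through lost BK potassium channel activation, actually raising calcium. Results differ among laboratories, so check CA1 yourself.

Image voltage at your calcium site for each blocker, in eight to ten cells. If calcium rises or the spike widens early, retest with BK already blocked by 1 μM iberiotoxin. If the spike shrinks, report the T-type share as unresolved and try a chemically unrelated blocker.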